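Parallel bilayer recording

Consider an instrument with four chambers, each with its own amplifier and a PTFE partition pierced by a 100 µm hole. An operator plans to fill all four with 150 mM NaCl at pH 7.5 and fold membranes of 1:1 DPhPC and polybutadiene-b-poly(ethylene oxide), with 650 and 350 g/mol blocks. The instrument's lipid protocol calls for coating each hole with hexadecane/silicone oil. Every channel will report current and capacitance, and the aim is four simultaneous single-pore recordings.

Extra chambers do not compensate for an unsuitable coating. This blend leaks on apertures treated with hexadecane/silicone oil, although pure DPhPC seals on them, so failures across the instrument can wrongly suggest a bad polymer. Give each clean aperture one drop of 4% v/v hexadecane in pentane instead, and wait about two minutes before folding. This works whether the fault lies with silicone or with insufficient hexadecane, a question still unresolved. Check each channel's capacitance to exclude an oil plug, and add pores to those leaking less than about 0.1 nS.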